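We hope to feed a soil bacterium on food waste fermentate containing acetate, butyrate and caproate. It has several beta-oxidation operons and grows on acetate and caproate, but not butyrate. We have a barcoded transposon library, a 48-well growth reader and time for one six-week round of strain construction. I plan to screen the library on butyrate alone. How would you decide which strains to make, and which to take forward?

Bear in mind that your measurement is relative, its baseline is no growth, and each competitor has just one gene broken. With that arrangement, a barely viable improvement can get an extraordinary score, whereas a change that needs another to be useful gets a small one.

If you simply delete the leading butyrate repressor, you may spend your only round on a strain that hardly grows. The gene it needs as a partner could be well down the list, probably repressing a different step, such as activation as opposed to oxidation. Evidence for this comes from a single pair, which is enough to justify two extra strains but not to promise success.

Include valerate, caproate and glucose in the screen. Shortlist all regulators with butyrate fitness above 1 and t-scores above 4, however distant from first place. Give priority to one that scores strongly on a longer acid but not glucose and lies beside negatively scoring catabolic genes. Use caproate to map those enzymes, since a runaway butyrate mutant may mute their scores.

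Start in-frame deletions of the leader, the partner and both together. Finish the double even if neither single grows. Compare them with the wild type for lag, rate and final density on each acid, in replicate, then measure each acid's disappearance from the fermentate. Take the double forward unless a single does equally well.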